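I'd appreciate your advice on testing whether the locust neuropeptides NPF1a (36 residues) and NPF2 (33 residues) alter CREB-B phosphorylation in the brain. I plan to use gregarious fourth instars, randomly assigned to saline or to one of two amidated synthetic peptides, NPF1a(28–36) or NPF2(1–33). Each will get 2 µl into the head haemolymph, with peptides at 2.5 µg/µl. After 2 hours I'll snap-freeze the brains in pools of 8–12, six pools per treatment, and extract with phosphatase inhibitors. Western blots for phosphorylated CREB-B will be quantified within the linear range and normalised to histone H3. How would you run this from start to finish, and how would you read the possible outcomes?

Following the peptide from the tube, I first ask whether nine residues can stand in for NPF1a. These peptides activate their receptors mainly through the amidated C-terminus, which the fragment keeps, and short C-terminal NPF forms occur naturally in locusts. Inactivity is therefore unlikely. Each 5 µg dose supplies roughly 4.5 nmol of fragment or 1.3 nmol of NPF2, giving some margin for lower potency.

From the haemolymph, peptide can be degraded or excluded by the brain's sheath. However, the initial concentration should be at least micromolar, so a small fraction could suffice. The resulting phosphate change must then survive dissection, which prompt freezing and inhibitors should ensure.

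I would run it as planned, dissolving peptides in low-binding tubes, interleaving treatments and freezing each brain two hours after its injection. I'd extract in SDS with the inhibitors so that nuclear CREB-B and H3 aren't left in the pellet, balance treatments across gels, and compare each peptide's six pools with saline. Total CREB-B is worth blotting if an antibody is available.

A lower or higher phospho-CREB-B to H3 ratio would mean that the peptide decreases or increases phosphorylated CREB-B, directly or indirectly, and unchanged total protein would attribute this to phosphorylation. If both act alike, they probably converge on this pathway. If only one acts, I'd read that as a difference at these doses and this time, using equimolar dose curves before claiming selectivity. If neither acts, a transient or local response remains possible.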